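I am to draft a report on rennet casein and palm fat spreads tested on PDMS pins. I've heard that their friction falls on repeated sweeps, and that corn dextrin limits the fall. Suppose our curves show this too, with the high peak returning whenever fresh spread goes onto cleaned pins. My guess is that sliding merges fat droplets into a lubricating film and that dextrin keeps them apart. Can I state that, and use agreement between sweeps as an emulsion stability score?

No, I can't do either. The boundary peak does become lower and narrower after one sweep, and it changes less when dextrin alone replaces fat. Its return with fresh spread shows that this isn't just the pins running in. But coalescence and protection by dextrin remain unproven, and a disrupted casein gel could also cause the drift. Claiming emulsion breakdown would need evidence such as microscopy of sheared samples.

I'll offer the film as a possibility and drop the score. The report will use mean first sweeps for the intact spreads and present subsequent sweeps separately.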